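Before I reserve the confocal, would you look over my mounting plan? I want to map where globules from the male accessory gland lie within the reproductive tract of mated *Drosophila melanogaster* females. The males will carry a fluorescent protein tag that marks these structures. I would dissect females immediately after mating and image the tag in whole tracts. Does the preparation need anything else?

Your preparation is fine. Whole organs can mislead when absence is judged from an applied lipid dye. In *D. willistoni* male glands, for example, LipidTox largely misses globules that it stains after puncturing. Your structures arrive already carrying their label, and a protein tag does reveal them in mated *D. melanogaster* females. You need only their location, so there is no reason to open the tract. Keep to your prompt schedule, since they mostly break down within an hour, and image the tracts whole.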